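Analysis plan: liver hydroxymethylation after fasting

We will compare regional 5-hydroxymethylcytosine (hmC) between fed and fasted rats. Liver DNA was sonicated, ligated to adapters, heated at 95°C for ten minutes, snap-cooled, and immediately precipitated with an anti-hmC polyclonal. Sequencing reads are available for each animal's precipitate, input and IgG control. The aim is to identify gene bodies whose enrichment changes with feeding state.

Standard enrichment analysis is appropriate. When an antibody meets double-stranded DNA, its recognition of hmC can depend on the cytosine across the CpG, so that hmC facing unmodified C is missed while hmC facing a methylated or hydroxymethylated partner is captured. These samples were heated and snap-cooled before precipitation, which removed the opposite strand. No adjustment for partners is therefore needed. We will call enriched regions against input, exclude those also enriched with IgG, count reads per gene body, and compare normalized counts between groups at a 5% false discovery rate.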